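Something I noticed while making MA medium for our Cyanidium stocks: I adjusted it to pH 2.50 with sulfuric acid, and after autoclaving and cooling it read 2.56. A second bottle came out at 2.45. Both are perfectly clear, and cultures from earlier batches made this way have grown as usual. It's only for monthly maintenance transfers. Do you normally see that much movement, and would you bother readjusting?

That much movement is normal, and I wouldn't readjust either bottle. Shifts of 0.05 or 0.06 are about what you can expect from routine meter calibration, differences in temperature and a little water loss in the autoclave. Cyanidium grows happily over a much wider range, and clear medium with a history of normal growth gives you no reason to worry. Opening the bottles to correct them would only add a chance of contamination.

For maintenance stocks, I would use anything between roughly pH 2.3 and 2.7, and look into it only if a batch fell well outside that, formed a precipitate or grew poorly. Go ahead with your transfers as usual.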